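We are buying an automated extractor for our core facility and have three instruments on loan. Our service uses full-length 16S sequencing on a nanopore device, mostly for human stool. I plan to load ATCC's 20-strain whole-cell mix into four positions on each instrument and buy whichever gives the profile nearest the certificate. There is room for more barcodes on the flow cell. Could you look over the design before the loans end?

Spend those barcodes on an independently manufactured whole-cell mock, replicated on every extractor. ATCC's cells can yield severalfold too much Bacillus despite competent extraction, so that product alone could misdirect your purchase.

Score genera against cell fractions weighted by 16S copies and rescaled to total one. Should every instrument grossly distort one mock similarly while recovering the other, record the discrepancy and compare instruments on the recovered mock only.

The limited evidence comes from V4 sequencing, but longer reads cannot repair a skewed extract. Include matching DNA standards to check your own amplification and sequencing.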